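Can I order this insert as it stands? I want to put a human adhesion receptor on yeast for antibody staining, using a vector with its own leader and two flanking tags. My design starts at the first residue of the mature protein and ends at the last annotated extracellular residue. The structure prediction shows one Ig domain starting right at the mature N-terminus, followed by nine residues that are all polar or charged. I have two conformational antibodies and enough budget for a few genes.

Yes, order the full mature ectodomain as designed, and test it in the normal way.

An annotated extracellular region causes trouble when it carries a hydrophobic segment outside the fold, typically just before the membrane. Such a segment, or a native signal peptide left in the insert, can dim both tags and nearly eliminate conformational binding, probably because the fusion aggregates and stays inside the cell. In that case you would compare versions with and without it.

Your nine extra residues are all polar or charged, and your mature start already excludes the signal peptide. Neither end offers a suspect segment, so there is no reason to spend your budget on a deletion series.

Run three independent inductions and set voltages with a well-displayed control. Read the N-terminal tag for total display, the C-terminal tag for full-length display, and your two antibodies for folding. To confirm that the antibodies depend on the fold, heat aliquots for ten minutes at about 45 to 75 °C, cool them, and check that staining drops.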